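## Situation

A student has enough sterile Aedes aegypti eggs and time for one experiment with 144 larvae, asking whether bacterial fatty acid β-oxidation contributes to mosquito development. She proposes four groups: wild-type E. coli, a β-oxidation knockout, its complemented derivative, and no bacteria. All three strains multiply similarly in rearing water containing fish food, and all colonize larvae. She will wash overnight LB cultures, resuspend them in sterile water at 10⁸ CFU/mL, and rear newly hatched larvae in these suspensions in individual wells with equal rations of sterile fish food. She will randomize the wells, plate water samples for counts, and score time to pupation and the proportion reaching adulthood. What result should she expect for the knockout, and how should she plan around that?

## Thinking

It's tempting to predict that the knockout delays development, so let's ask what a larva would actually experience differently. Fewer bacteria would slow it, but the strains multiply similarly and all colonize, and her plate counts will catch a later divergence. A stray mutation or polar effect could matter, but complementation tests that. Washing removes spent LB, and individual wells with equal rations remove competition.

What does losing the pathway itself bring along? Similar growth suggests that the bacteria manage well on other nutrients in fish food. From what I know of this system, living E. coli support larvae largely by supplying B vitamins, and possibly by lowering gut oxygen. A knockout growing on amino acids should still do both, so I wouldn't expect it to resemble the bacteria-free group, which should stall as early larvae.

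But could her design reveal a partial loss of benefit? Larvae digest bacteria, and at 10⁸ CFU/mL each well starts with a dense supply of cells built in LB. Growth there runs mainly on amino acids, so the knockout should arrive with much the same nutrients and vitamins as wild type. Starting so dense also leaves relatively little growing to do on fish food, whose fat is where β-oxidation would matter. All three groups would get the same ready-made supplement, which could cover whatever the mutant fails to provide.

At that dose, then, she should expect the knockout to look like wild type, and that result wouldn't show that the pathway is dispensable.

A small inoculum makes the bacteria build nearly all their biomass from the larval diet. The usual fear is that a mutant won't establish, but these strains all multiply similarly and colonize. I'd start all three at about 10³ CFU/mL and keep four groups of 36, since she has few larvae to divide between doses. Her plate counts should confirm the delivered dose and comparable growth afterwards.

A defect isn't guaranteed, but it now has room to appear. Fewer adults or later pupation, with normal counts and rescue by complementation, would support a contribution from β-oxidation.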